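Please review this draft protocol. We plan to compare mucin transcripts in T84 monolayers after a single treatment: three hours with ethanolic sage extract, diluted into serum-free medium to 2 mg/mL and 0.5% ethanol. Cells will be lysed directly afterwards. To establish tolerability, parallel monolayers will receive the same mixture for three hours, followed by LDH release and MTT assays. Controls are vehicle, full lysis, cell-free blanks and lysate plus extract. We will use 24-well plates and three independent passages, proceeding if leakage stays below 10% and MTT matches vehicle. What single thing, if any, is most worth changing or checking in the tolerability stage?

The extract first meets serum-free medium, where some of its less soluble constituents may precipitate or stick to plastic. That could lower the delivered dose, but the tolerability and transcript wells receive the same mixture for the same time, so the comparison holds. The vehicle control accounts for the 0.5% ethanol.

If cells are damaged, their LDH enters medium containing sage polyphenols, which can inhibit or precipitate the enzyme and make leakage look low. Your lysate plus extract control tests for exactly that loss, with full lysis providing the reference. Colour or direct reduction of the detection reagent would push the reading the other way and appear in the cell-free blanks.

Sage antioxidants can also reduce MTT without living cells. The blanks reveal this for extract in solution or on plastic, although they cannot fully reproduce extract retained by the monolayer. Some inflation of the MTT signal is therefore possible. For that to pass a damaging dose, however, it would have to offset the lost cellular activity closely enough to match vehicle across three passages, while the separately controlled LDH assay also stayed below 10%. That is an unlikely combination, and cells lost through detachment would tend to lower MTT and fail your criterion.

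Finally, injury that only kills cells the next day would escape both assays, but you collect RNA at three hours, so they describe the cells at the relevant moment. Milder stress could still influence mucin transcripts, though that is part of the response to the extract and does not invalidate a tolerability screen.

Taking your blanks and lysate control to contain the working extract concentration and to be incubated alongside the samples, the risk of wrongly accepting an overtly toxic treatment is low. I would run the tolerability stage as drafted.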